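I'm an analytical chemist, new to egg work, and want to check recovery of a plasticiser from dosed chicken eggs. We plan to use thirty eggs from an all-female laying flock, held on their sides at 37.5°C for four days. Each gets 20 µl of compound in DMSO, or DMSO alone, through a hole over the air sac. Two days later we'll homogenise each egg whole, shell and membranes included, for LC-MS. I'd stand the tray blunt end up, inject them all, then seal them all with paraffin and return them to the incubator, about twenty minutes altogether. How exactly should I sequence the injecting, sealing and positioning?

Sequence and position usually matter in egg injection because an embryo is developing near the shell membranes. Orientation can determine whether a concentrated solvent dose reaches it, while cooling and an open hole can affect survival. Here the flock is all female, so the eggs should be unfertilised. Four days of incubation will produce no embryo or blood vessels, and those concerns fall away.

Position could still change how much compound stays on the membrane and how much enters the albumen. That would matter if compartments were analysed separately, but homogenising everything, including shell and membranes, collects the dose wherever it sits inside the egg.

Batch handling also means that some eggs stay open longer than others. DMSO evaporates very slowly, as do typical plasticisers, so twenty minutes should make a negligible difference. A 20 µl dose is small relative to the air sac, and it is unlikely to escape through a hole facing upwards. Sealing before the eggs are laid down closes that route. Paraffin could take up a little compound if the two touched, but the plug goes into the homogenate with the shell. Background plasticiser from wax or equipment should appear in the identically handled DMSO controls.

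The proposed batch sequence is very likely fine, so go ahead as planned. Stand all thirty eggs blunt end up, make the holes over the air sacs, and inject the DMSO controls followed by the dosed eggs. Seal them all with paraffin, let it set, and return them to the incubator on their sides as before. There is no need to seal each egg immediately or to add a timed upright rest.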